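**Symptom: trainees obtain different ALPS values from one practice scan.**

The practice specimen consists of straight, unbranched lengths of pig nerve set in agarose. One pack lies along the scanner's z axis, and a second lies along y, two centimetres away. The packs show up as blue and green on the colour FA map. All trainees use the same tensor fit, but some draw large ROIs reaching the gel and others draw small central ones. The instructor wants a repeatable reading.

Most people would first redraw the ROIs at a fixed size in the solid blue and green centres, and that is the correct fix. ROIs reaching the edge include gel, whose fast, directionless diffusion alters the averages.

Have everyone use the same slice and a 2 × 2 voxel box wholly inside nerve in each pack. Add the two Dxx values, then divide by the sum of Dyy from the blue pack and Dzz from the green pack. A result near 1 is reasonable, since a straight nerve allows similar diffusion in both transverse directions.

Trusting colour becomes risky when left–right fibres share voxels with the main tract, as they do beside the brain's ventricles. They push the index up unseen, which is the reason for darkening voxels with a middle-to-smallest eigenvalue ratio over about 1.8 in brain scans. These nerves lie in separate packs with none running along x, so the ordinary map is sufficient. If disagreement persists, check that everyone is reading the same tensor components.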